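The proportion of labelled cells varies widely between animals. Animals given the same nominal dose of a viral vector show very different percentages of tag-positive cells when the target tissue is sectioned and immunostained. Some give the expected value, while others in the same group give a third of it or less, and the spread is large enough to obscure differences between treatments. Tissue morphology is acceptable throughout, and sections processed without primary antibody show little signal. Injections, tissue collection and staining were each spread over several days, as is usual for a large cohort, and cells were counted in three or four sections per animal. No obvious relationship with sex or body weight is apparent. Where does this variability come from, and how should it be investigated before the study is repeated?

The likeliest source is variation in the dose actually delivered, since partly missed injections or leakage produce this mix of expected and low values. Next come vector losing activity between injection days, differences in fixation or staining, and sparse sampling of patchy expression.

First plot the results by injection day, operator, aliquot, collection day and staining batch. Then restain high and low animals together, counting eight to ten systematically spaced sections blind. If the gap closes, staining or sampling was responsible. If it persists, measure vector genomes in spare tissue by qPCR. Low copies indicate poor delivery, inactive vector or neutralising antibodies, while normal copies suggest expression or fixation problems. If positive cells barely exceed background, counts may hinge on the threshold, so check them by in situ hybridisation for the tag's mRNA on neighbouring sections.

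Before repeating, practise injections with dye, use single-use aliquots, standardise fixation time and balance treatments across days.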